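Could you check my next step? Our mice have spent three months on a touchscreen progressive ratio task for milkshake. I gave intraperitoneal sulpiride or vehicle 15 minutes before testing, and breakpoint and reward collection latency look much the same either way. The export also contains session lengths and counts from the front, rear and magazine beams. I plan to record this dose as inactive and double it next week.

Calling the dose inactive could misclassify a drug that is already reducing movement. Spontaneous activity can drop by a quarter or so under dopamine blockade too weak to disturb practised, cued actions. Fetching milkshake is one of those actions, so normal collection latency cannot settle the matter.

1. Divide each beam's count by that session's minutes, since sessions end when mice quit.
2. Compare each mouse's rates with its own vehicle sessions from this experiment, keeping front, rear and magazine separate.
3. If rates fall, record the dose as active with task performance spared. Before doubling it, pilot a delay of about 40 minutes, because sulpiride enters the brain poorly.
4. If breakpoint then drops, look at where activity changed. A fall confined to the front suggests reduced task engagement, whereas a fall everywhere raises the possibility of general motor suppression.

The evidence for this difference in sensitivity is limited, and lower activity does not prove an action in the brain. Check your conclusion with another D2 antagonist, giving it its own vehicle sessions.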